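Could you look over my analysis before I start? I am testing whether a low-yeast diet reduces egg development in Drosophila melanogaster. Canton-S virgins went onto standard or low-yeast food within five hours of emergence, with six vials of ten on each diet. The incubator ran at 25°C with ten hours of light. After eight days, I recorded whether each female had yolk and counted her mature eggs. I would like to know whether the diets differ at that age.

Your single endpoint answers that question. I would ask for a series of dissections if these young females had gone into short days at about 11°C. There, the share with yolk can climb during the first two weeks, fall near the third and recover in continued cold, so the date chosen can decide how arrested a group looks. Your incubator was at 25°C, and short days at that temperature do not induce this dormancy. Go ahead with the ordinary comparison.

First, confirm that essentially all females on standard food have a chamber at stage 8 or beyond. They should by day eight, so a shortfall would call for a look at the food and the scoring.

Next, calculate the fraction with yolk and the mean number of mature eggs for each vial. Females sharing food are not independent, which leaves six replicates per diet.

Finally, plot both measures and compare the vial means for egg number with Welch's t-test. Give the difference and its 95% confidence interval as the diet effect at eight days.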